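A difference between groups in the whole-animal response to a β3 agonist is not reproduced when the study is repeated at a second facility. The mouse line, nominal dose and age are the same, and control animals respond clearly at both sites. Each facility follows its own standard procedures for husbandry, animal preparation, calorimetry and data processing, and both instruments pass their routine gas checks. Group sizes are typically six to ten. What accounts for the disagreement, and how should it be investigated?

My best bet is different thermal history. Housing temperature, cage density, nesting material and cage ventilation set how much brown and beige fat is recruited, which determines the agonist response. A group difference can appear at 22 °C and vanish near 30 °C, or the reverse, while controls respond in both. Gas checks would reveal none of this.

Next comes preparation. In awake mice, handling and activity add to oxygen consumption, whereas anesthetics, especially isoflurane, can suppress thermogenesis and make it depend on external warming. If the line has body-wide sympathetic impairment, even pentobarbital can produce a deficit despite normal brown fat, probably by limiting oxygen delivery. In that case, retest awake after acclimation and a saline injection, and check any deficit by ex vivo respirometry. Processing also matters, since dividing by body weight can create a difference between groups of unequal size, and peak, increment and area under the curve can disagree. Chance is a serious candidate too, because with six to ten per group, initial effects are often overestimated and real ones easily missed.

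Start with the existing data. Run both sets of raw traces through one blinded analysis, using absolute VO2, identical time windows and body or lean mass as a covariate. Estimate the group by site interaction with its confidence interval, because significance at only one site does not establish disagreement. Meanwhile, compare actual practice, including anesthesia, sex, diet, fasting, time of day, injection route and drug preparation, and put temperature loggers in the cages and chambers.

If the discrepancy survives, split littermates between the sites and use one protocol and drug lot, with three to four weeks of acclimation at either 22 or 30 °C. Test everyone at the same temperature, with vehicle, a submaximal dose and a maximal dose (about 1 mg/kg for CL-316,243), to separate sensitivity from capacity. Power it for a smaller effect than first reported, and measure total UCP1 per depot.

An effect that follows housing temperature identifies the cause. One that still follows the site points to microbiota or unrecorded handling, and one that disappears everywhere suggests the original was chance or procedural.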